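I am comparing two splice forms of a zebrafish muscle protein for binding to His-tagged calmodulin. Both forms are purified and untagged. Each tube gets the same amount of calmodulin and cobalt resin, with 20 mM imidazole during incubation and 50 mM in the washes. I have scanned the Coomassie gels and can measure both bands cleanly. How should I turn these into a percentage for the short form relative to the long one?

Compare the muscle protein recovered from your fixed calmodulin input. Quantify each form against its own standards on the same gel, subtract what sticks to resin lacking calmodulin, and calculate 100 × corrected short form / corrected long form at equal doses.

Resist dividing by the calmodulin band for now. Binding can sometimes keep a tagged protein on the resin through imidazole washes, so the better binder gets divided by more and the gap shrinks. Add a calmodulin-only tube and graph calmodulin recovery separately. Use it for normalization only if independent repeats show that neither form changes it.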